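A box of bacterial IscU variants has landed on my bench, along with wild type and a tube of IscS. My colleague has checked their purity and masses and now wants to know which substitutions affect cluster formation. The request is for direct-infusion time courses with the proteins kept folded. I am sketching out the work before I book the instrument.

A rushed answer could say that none of the substitutions matters, when I had merely starved every scaffold of sulfur. That is the risk with our everyday ammonium acetate. It inhibits IscS, and neither sharp peaks nor bound pyridoxal phosphate would warn me. The mechanism is unsettled, but I can measure activity without knowing it.

So I need 200 mM ammonium formate, pH 8.0, with the oxygen removed. I will transfer all the proteins into it in the glovebox, staying under 2 ppm oxygen. The scaffolds must be comparably free of zinc, or I will be comparing their blocked iron sites.

Each mixture gets 10 µM IscU, 20 µM ferrous ammonium sulfate, 50 µM L-cysteine and 2 mM DTT. The clock starts with 0.2 µM IscS. I cannot usefully buy speed with more enzyme, because +32 Da sulfur adducts would pile up. I will also stay under 15 µM scaffold until I know what our nebulizer tolerates.

Formate slows assembly too, so my first booking is really the spectrophotometer. I want anaerobic 456 nm traces for every variant, both in formate and in 50 mM Tris, 150 mM NaCl, pH 8.0. After normalizing with ε = A/(IscU concentration × path length), I will take the ratio of early slopes to gauge the penalty and see whether the variants keep their order.

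Then I can infuse freshly started reactions without delay, write down each dead time and collect 25–30 minutes of spectra. Cluster-bound signal divided by all IscU signal should track the optical curve.

I still have to identify the peak, since sulfur adducts arise without iron. I expect an extra 174–176 Da or so, rising by about 2 Da with iron-57 and 4 Da with sulfur-34 cysteine. My report will compare variants within formate and make no claim about physiological rates.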